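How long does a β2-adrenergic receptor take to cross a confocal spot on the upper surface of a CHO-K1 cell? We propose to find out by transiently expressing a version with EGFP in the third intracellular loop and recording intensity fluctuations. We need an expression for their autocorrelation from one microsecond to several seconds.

The spot sees both membrane and cytoplasm, and intracellular diffusion creates a 1 ms decay that resembles blinking, even without detectable free EGFP.

Planar motion contributes A = 1/(1 + τ/τslow). Interior motion contributes B = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))], where s is the calibrated axial-to-lateral ratio. Independent motions add, while microsecond photophysics multiplies both:

G = [1 − T + T·exp(−τ/τT)]·[(1 − f)A + fB]/N + G∞

Here T is the dark fraction, N the apparent particle number, and G∞ the offset. Confirm that doubling the pinhole increases τfast and that focusing inward increases the fast share f. Then take τslow as the crossing time.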